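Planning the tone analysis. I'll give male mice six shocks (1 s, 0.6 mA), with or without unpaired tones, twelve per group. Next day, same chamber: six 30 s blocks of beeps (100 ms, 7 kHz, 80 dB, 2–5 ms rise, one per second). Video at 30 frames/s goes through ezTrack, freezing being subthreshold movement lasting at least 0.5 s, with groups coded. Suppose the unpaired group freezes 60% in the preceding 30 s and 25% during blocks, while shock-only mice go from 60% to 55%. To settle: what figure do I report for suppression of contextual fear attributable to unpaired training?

Report 30 percentage points: the unpaired group's 35-point drop minus the shock-only group's 5. That is half of baseline freezing. Take the confidence interval from per-mouse change scores.

Could head startles to the beeps be scored as movement and mimic this? A twitch of roughly 0.1 to 0.2 s leaves enough of each second to meet the 0.5 s criterion, so even one at every beep would cost only about 6 to 12 points. Shock-only mice also hear identical beeps after identical shocks, and lose just 5, already subtracted. Explaining the remainder would take around half a second of movement per beep in the unpaired group alone, well beyond a brief startle. The 30 points stand.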